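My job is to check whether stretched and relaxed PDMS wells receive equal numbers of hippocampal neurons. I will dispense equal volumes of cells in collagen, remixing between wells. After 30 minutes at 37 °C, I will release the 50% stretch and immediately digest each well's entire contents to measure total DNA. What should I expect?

Cells settling in the tube would be the standard concern, but remixing covers that. I do notice that a solidified matrix gets compressed with cells inside, which probably passes damaging stress to them. For continued culture I would release at about five minutes, because this late release leaves few neurons alive by day 3.

To bias my measurement, though, the injury would have to remove DNA from the sample. These cells may well be injured, but I am collecting everything at once, and a doomed neuron contains as much DNA as a healthy one.

I expect equal readings within pipetting error, and will keep the 30-minute release as planned.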